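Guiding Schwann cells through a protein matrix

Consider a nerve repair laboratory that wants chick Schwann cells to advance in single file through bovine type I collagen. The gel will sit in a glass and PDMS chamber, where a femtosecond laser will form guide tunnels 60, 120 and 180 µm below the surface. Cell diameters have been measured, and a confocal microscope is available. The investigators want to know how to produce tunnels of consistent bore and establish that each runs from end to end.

The most important decision is when to write. Laser cavitation displaces collagen with an expanding bubble, after which the network must support the opening unaided. Casting and writing in one sitting is convenient, but freshly gelled collagen closes as the gas disappears, probably because it is incompletely crosslinked.

Begin by treating the glass and PDMS with aminosilane followed by glutaraldehyde to prevent detachment. Cast the collagen, let it set thermally, and age it, fully hydrated, for about 24 hours.

That interval suits channels of about 8 µm in 4 mg/ml rat-tail collagen. Its support is qualitative, and neither the minimum delay nor the mechanism is established. Bovine collagen may differ, as may photocrosslinked gels or much wider tunnels. Here, therefore, write an identical pattern in gels of several ages, on both sides of one day. Select the earliest age that dependably gives open, bead-permeable lumens after the gas has left.

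Next, calibrate in gel of the selected age. Reasonable initial conditions are 800 nm, 1.2–1.4 W and a 40×, 0.8 NA water objective. For fixed optics, dose is proportional to power divided by scan speed. Below the cavitation threshold, expect tracks of a micrometre or less; above it, expect lumens around 8–10 µm. The threshold may lie near 2 × 10⁵ J/cm², but must be found locally. Set each of the three layers separately, because horizontal tunnels narrow with depth.

Write the tunnels and wait out the bubbles, which can remain for two hours and make early images misleading. Measure cross-sections by confocal reflectance, then perfuse roughly 0.5 µm fluorescent beads before any cells can block them. If tunnels are shut, review gel age before suspecting clogs or applying more pressure.

Finally, seed the cells, starting with a bore near 8 µm and adjusting for the cell type. Tighter tunnels impede entry, whereas 12 µm tunnels connect more reliably but admit cells abreast.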